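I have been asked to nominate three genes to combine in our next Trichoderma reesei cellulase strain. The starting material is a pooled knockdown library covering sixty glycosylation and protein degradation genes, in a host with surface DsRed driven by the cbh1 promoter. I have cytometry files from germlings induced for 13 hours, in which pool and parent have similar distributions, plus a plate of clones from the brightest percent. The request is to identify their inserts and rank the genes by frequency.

These targets act on protein processing, yet the cells were measured when they had barely begun secreting. Such genes probably matter only under heavy load. With no tail beyond the parent, my ranking could reflect little more than starting abundance, so I need a new sort before nominating anything.

I will grow pool and parent on 2% glucose minimal medium for 24 hours at 28 °C, pass one-tenth volume into 2% microcrystalline cellulose medium, and shake for 72 hours at 160 rpm. To get sortable cells, I will release protoplasts at 30 °C with lysing enzymes (10 mg/mL) and cellulase (1 mg/mL) in stabilized buffer. My instinct says that stripping the wall would remove the DsRed, but usable signal remains.

After filtering, I will sort the bright tail gently into glucose medium containing 1 M sorbitol, filling three wells per clone wanted.

Neither the timing explanation nor the advantage over random picking is established. I will therefore nominate genes only from clones with higher day-five endoglucanase per unit mycelial protein than a marker-matched parent, and assay random transformants alongside them.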